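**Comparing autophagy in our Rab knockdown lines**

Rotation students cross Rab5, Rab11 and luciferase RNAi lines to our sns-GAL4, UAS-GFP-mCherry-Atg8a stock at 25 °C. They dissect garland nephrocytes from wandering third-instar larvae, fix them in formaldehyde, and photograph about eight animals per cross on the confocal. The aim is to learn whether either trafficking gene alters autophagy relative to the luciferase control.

1. Raise Tor and Atg5 RNAi crosses alongside yours, with equal numbers of UAS constructs. These show what induction and blockade look like at comparable expression.
2. Choose one laser power and gain for all slides, because lost or clipped signal hides differences.
3. Draw around each entire cell at its widest plane and record mean GFP minus background. Do not count vesicles or use the red channel. These cells apparently digest the reporter so promptly that neither gives a sound measure.
4. Average three cells per larva, always taking the brightest representative ones, and divide by the luciferase group's mean. Run statistics on larvae, since neighboring cells are not independent.
5. **Interpret a result under one as more autophagy and a result over one as less.** A bright cell has probably failed to clear its reporter.
6. Check that your Tor samples are fainter and your Atg5 samples brighter than luciferase samples. This pattern has not held in every laboratory.
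7. Follow up differences with plain GFP and electron microscopy, since altered cell size or synthesis can imitate them.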